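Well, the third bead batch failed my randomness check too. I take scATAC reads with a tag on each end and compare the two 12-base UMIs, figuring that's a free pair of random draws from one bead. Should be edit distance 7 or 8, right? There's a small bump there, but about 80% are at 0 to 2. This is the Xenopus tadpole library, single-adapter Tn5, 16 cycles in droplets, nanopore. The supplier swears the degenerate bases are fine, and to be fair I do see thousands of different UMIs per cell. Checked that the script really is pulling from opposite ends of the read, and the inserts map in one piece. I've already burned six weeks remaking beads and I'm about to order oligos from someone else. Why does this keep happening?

Your beads are probably fine, so hold the order. The two ends usually aren't independent draws. With single-adapter Tn5, each strand has complementary ends that can fold into a panhandle. The 3' end probably then extends across its own 5' tag, copying the barcode and UMI. That would explain your peak at 0 to 2 edits (one UMI plus nanopore errors), while the bump at 7 or 8 represents independently primed ends.

Instead, compare one UMI per read between fragments at different loci in the same cell. A peak around 7 or 8 clears the beads. Only if those are also close should you check per-position base composition and question the synthesis.

Keep both kinds of read, and use the matching tags to correct each other's sequencing errors. Deduplicate by cell barcode and fragment coordinates, since repriming can give one fragment several UMIs. Your earlier batches are probably usable too.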